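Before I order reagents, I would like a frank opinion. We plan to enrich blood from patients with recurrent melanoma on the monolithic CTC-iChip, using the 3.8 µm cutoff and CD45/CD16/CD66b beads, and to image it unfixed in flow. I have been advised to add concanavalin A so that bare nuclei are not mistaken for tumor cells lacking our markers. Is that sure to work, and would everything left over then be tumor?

It works for scoring bare nuclei in exactly your system, so order it. It will not identify every event, and the leftovers are not automatically tumor cells.

Expect bare nuclei to be your largest nucleated background class, at around half. They take up DNA dye and lack your markers, so without a class of their own they would inflate your list of candidates. Whether they enter with the blood or are released by handling is unsettled, but the stain counts them in both cases.

Reduce the product volume 50-fold to about 100 µL, stain, and acquire without further preparation. Divide the DRAQ5-positive, tumor-marker-negative events into concanavalin A-positive bare nuclei, CD45/CD16-positive leukocytes, glycophorin A-positive erythroblasts and CD41-positive megakaryocytes, requiring each to be negative for the other three stains. Megakaryocytes need continuous CD41 and a matching brightfield image, since speckles indicate adherent platelets.

Together these explain more than 90% of the background. Remove all four classes from your candidate list, starting with the nuclei, and report the small remainder as unclassified.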